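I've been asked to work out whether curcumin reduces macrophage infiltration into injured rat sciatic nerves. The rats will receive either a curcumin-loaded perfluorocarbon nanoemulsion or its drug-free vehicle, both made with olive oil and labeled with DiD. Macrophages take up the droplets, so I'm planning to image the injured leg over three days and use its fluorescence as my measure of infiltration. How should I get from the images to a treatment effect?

Ordinarily I'd divide the treated signal by the vehicle signal, but that could credit curcumin with an effect that was already in the syringe. Without any cells present, a DiD emulsion can be dimmer with curcumin, far apart though their peaks are, while a DiR emulsion stays about as bright. Very few batches support this, and whether it holds in rats is unknown.

So I'll make at least two DiR batches each of drug and vehicle, using the final recipe, one dye stock and one preparation day. I'll store them alike and measure them side by side, undiluted and at 1:2, 1:4, 1:8 and 1:16 in water. I want a drug-to-vehicle ratio of 1 within batch variation.

Both dyes also fade in these emulsions over three days at body temperature, so I'll separately compare 37 °C with 4 °C. If DiR fades too much, I'll substitute Miglyol 812 for olive oil, which partly protects 25 µM DiR in curcumin emulsions, and match the batches again. I'm switching to DiR and dosing only after these checks.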